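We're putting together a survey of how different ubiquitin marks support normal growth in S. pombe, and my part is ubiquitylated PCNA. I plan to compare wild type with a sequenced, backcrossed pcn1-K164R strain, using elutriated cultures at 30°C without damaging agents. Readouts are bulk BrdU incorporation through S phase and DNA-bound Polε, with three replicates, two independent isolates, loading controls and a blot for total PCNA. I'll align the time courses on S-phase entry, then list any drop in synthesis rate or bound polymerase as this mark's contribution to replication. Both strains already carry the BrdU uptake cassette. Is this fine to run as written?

PCNA ubiquitylation is best known for damage tolerance, so little effect might be expected in untreated cells. In S. pombe, however, PCNA is ubiquitylated during normal S phase, making a replication phenotype plausible. Sequencing, backcrossing and independent isolates make background mutations unlikely, alignment handles differences in entry time, and both strains can take up BrdU.

Suppose, then, that synthesis or bound Polε falls. Could that happen without ubiquitin being responsible? K164R removes the ubiquitin acceptor, but it also prevents other modifications there, including SUMO attachment, and changes a surface residue on every subunit of the clamp. The altered protein could be present in normal amounts yet be retained on DNA or support polymerases less well. A total PCNA blot would miss this, and both isolates would reproduce it faithfully.

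The Polε readout makes that alternative more pressing. Polδ depends more strongly on PCNA than Polε does, so a mark on the clamp would most naturally affect lagging-strand synthesis or gap filling. A fall in bound Polε could instead reflect fewer active forks or a broader defect of the mutant clamp. It is uncertain whether such a defect will occur, since results differ between labs, but the planned comparison would automatically credit it to ubiquitin.

The experiment therefore needs one addition before it runs: an rhp18 deletion, which removes the ligase while leaving lysine 164 intact, tested alone and combined with pcn1-K164R. A drop of similar size in both single mutants and the double can reasonably be listed as the mark's contribution. Any further drop caused by K164R when Rhp18 is already absent should be provisionally assigned to the substitution.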